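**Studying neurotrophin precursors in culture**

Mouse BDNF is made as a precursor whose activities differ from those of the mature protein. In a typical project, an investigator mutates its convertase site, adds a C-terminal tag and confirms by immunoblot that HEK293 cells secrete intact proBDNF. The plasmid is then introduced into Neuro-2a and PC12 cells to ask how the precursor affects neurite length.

Resistance to cleavage must be established in every host, because different proteases may cut elsewhere. Human GDF15 R193A, for example, resists processing in SW480 yet yields mature-sized protein in Caco-2. Whether proBDNF behaves similarly needs checking.

Search the complete precursor, including its mature domain, for two arginines separated by two residues. Immunoblot conditioned medium from each host carrying empty vector, wild type or mutant, keeping HEK293 as the reference. Compare mature/(mature + precursor) within each line. Credit neurite changes to proBDNF alone only where mature protein is negligible, and otherwise change the host or construct.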